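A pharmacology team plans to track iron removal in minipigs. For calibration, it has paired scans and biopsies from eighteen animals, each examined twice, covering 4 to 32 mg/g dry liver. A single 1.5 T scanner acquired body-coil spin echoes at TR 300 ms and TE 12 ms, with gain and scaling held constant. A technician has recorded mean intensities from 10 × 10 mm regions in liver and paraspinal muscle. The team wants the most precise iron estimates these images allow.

Calibrate against the liver mean alone, and save the muscle readings for a comparison.

**Question 1. Which equation should the team fit?**

It should fit ln(biopsy iron) = a + b × S, where S is untransformed liver intensity, and predict with exp(a + b × S). The slope will be negative because iron darkens the liver. Repeat visits call for a mixed model with animal as a random effect and variance that changes with signal.

**Question 2. Why is normalizing to muscle likely to disappoint?**

A ratio removes variation that both tissues share but acquires variation peculiar to its denominator. Constant settings leave little shared variation, so scatter can grow, especially with short TR and iron below about 34 mg/g. Weak muscle signal at short TR is a plausible, untested explanation. A benefit is expected only around TR 1200 ms, and it is modest.

**Question 3. What would overturn this choice?**

The supporting evidence is sparse, so the team should test both predictors while leaving out entire animals. Smaller percentage errors with the ratio would justify using it. Changed hardware, gain or scaling, or drift on a phantom, would call for a reference or relaxometry.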